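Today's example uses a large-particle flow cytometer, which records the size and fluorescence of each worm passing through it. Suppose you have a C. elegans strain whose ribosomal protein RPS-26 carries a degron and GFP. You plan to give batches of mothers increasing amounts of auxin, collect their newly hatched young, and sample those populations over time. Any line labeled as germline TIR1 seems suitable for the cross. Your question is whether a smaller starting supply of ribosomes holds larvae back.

Cross in sun-1p::TIR1, and confirm that it lowers the protein in hatchlings before you build that dose series. Germline drivers are not interchangeable. With gld-1p, you can go up to 1 mM auxin and still get hatchlings with normal levels, and counting more worms will not create a difference. Perhaps late oogenesis replaces what was lost in the distal germline, but nobody has settled that. The sun-1p driver remains active in the early embryo.

Make both loci homozygous, and give mothers 250 µM IAA for 24 hours from L4 at 25°C. Let the offspring hatch with food and without auxin. Compare background-subtracted fluorescence, corrected for size, with that of untreated hatchlings from the same strain. Expect to lose only about a tenth, so check by microscopy that your cytometer resolves such a shift.

Then sample tightly staged larvae around 2.5-6 hours after hatching. That small deficit slows early growth, but both largely recover during L1. Remember that the driver evidence covers just one protein, so your own hatchling measurement decides.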